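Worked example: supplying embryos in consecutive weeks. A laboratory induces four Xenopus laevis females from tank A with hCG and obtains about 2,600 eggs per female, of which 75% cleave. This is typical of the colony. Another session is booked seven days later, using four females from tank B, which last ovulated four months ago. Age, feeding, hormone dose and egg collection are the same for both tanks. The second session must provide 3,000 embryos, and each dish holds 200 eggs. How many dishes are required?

Begin by checking the history of the animals that will lay. When the same rested females are induced again after seven days, they produce about as many eggs as before, but a smaller share may cleave. In that case it is prudent to plan on 0.65 times the first cleavage proportion, although this decline is less firmly established than the unchanged yield.

Here, the second session uses tank B, whose females have rested for four months. The week between sessions is only a feature of the laboratory calendar. No frog is being re-induced, so the ordinary calculation applies.

1. Take the usual values for rested females in this colony, which are 2,600 eggs each and a cleavage proportion of 0.75.

2. Divide the embryo target by the cleavage proportion. The number of eggs to inseminate is 3,000 / 0.75 = 4,000.

3. Divide by dish capacity. The session requires 4,000 / 200 = 20 dishes.

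4. Confirm that the supply is adequate. Four females should lay about 10,400 eggs, well above the requirement.

5. Distribute the dishes among the females, about five each, and keep the clutches separate. Even fully rested animals differ widely, and an individual clutch can fail.

6. Score about 200 eggs per clutch at the early divisions. Estimate the embryo total by multiplying the eggs inseminated from each female by her cleavage proportion and adding the results. If the total is below 3,000, fertilise more eggs from the best clutches.

7. Enter the date, egg count and cleavage proportion in each female's record for future planning.

The answer is twenty dishes, with a few spares at hand for ordinary variation. Applying the re-induction allowance would raise this to 31 dishes and spend sperm and sorting time on a loss that there is no reason to expect in these animals.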